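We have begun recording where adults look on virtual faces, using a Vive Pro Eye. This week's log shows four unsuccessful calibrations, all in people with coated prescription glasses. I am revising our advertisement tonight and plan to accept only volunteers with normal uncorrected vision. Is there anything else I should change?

That restriction would probably turn away people you can track. Glasses often shove the headset's rubber flaps against its lenses, masking the infrared illuminators, sometimes with no visible obstruction.

Rebook those four. Let the headset warm so nothing fogs, fold the flaps down as it goes over their frames, and calibrate. If necessary, remove it, check both again, and retry. The evidence is informal, so see who passes before changing eligibility. Glasses will still give less accurate, noisier gaze, so verify with validation targets that you can distinguish the facial features.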